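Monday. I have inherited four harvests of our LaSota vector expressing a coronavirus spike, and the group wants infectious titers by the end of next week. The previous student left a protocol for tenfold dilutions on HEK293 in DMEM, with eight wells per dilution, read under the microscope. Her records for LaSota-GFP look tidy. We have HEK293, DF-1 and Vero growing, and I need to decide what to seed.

Her records only tell me that the reporter is readable. The spike construct might just round up scattered HEK293 cells, which I would overlook. Every positive well I miss removes 0.125 log10, about a quarter of the titer. Chicken cells sound natural, but DF-1 can look untouched.

So I will seed adherent Vero, 15,000 per well in 100 µL of glutamine-supplemented, serum-free VP-SFM. Tomorrow I will swap that for 100 µL of each dilution with 1 µg/mL TPCK-trypsin, including trypsin in the mocks, and incubate at 37°C. On days 4 and 7 I will look for clumps of rounded cells or a broken monolayer that the mocks lack. My positive control must be spike virus, since its clumps may be smaller than the reporter's.

My log10 titer per mL will be x + (S − 0.5) + 1, taking x as the log10 reciprocal of the last all-positive dilution and summing positive fractions from there, inclusive, for S.

Support for this choice is narrow, so I will also put one harvest on triplicate plates under both conditions.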